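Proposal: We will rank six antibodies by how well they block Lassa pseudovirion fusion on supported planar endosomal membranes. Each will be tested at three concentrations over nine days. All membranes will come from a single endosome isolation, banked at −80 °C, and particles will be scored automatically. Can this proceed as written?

Review: Variation between isolations is the obvious concern, but using just one removes it from the ranking. I am more concerned by the temperature treatment between preparation and use, since such steps can strip out sensitive functions without visibly changing the material. Heating the plasma in a mosquito's meal, for example, abolishes the usual rise in transcripts from its resident bacterium Wolbachia. Here the freezer could abolish the response you need, leaving strong and weak antibodies indistinguishable.

Thawed endosomes can spread into abnormal membranes on which particles dock as usual but fail to fuse. Please specify storage at 4 °C, and tell whoever does the isolation beforehand. Nine days fits within the usable two weeks, over which fusion falls by roughly a quarter. In every session, confirm that the membrane is smooth, and compare each antibody's fused-to-docked ratio with that day's antibody-free control.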